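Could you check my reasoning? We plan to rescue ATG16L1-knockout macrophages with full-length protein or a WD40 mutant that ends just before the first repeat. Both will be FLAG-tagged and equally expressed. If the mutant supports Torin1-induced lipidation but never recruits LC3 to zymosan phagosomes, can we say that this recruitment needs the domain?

Deletions can mislead when a leftover piece inhibits the remainder. In beta-spectrin, one retained helix suppresses binding, probably by covering the site. Likewise, ATG16L1 lacking one repeat can lose canonical lipidation and FIP200 binding, although that site survives. Complete removal is gentler, though it can slow induction and reduce basal turnover. Labs differ on this, so check before making claims about canonical rates.

That false requirement needs a remnant of the propeller, and your protein stops before the propeller begins. Its Torin1 response would also show that it can still support lipidation. Run the comparison as planned and, given that result, conclude that LC3 recruitment to these phagosomes requires the WD40 domain.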